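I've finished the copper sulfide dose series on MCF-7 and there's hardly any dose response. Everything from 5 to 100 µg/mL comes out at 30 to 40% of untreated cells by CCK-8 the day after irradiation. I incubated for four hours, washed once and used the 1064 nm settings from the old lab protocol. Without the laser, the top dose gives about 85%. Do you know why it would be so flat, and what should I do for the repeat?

My first suspicion is that the laser alone is doing the killing. Water absorbs appreciably at 1064 nm, so inherited settings can overheat the medium whatever the dose. Your 85% dark control largely rules out particle toxicity, but you need a laser-only control.

Alternatively, particles left after one wash, or saturated uptake, could give similar heating at every dose. A beam smaller than the well can also kill everything it covers and leave a constant surviving rim.

For the repeat:

1. Measure power and spot size at the plate, then record temperatures in medium alone and in washed wells given 5 and 100 µg/mL.
2. Irradiate particle-free cells at perhaps 0.3, 0.6 and 1 W/cm² for five minutes, alongside the old settings. Choose the highest that keeps viability above 90% and temperature below about 41 °C. Keep dark surfaces away from beneath the plate.
3. Stain an irradiated, particle-treated well with calcein and propidium iodide. A dead centre with a live rim means you should widen the beam.
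4. Run 0, 0.5, 1.5, 5, 15, 50 and 100 µg/mL, with and without laser, washing gently three times and keeping volumes identical.

Read the CCK-8 supernatant in a fresh plate and subtract matching cell-free blanks. Include a fully killed control too, in case 30 to 40% is simply your assay's background.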